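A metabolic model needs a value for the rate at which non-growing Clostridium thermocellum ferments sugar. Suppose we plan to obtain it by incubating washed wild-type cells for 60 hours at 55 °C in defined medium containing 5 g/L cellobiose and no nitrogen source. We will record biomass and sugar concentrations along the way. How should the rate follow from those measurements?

Dividing total cellobiose loss by 60 hours would average working cells with stalled ones. Nitrogen-starved cells cease fermenting after around 24 hours, about halfway through the sugar, so the denominator keeps growing after fermentation has ended.

We therefore need an arrest under which fermentation persists. Sulfur limitation provides one, although no paired comparison underlies this choice. Retain urea, drop sodium sulfate, and reduce cysteine tenfold to 0.01 g/L. Let washed cells double about once, and set time zero at the OD plateau.

Now follow the sugar. In one interval, let C moles of cellobiose disappear and G moles of glucose appear. Splitting one cellobiose gives two glucose units, so G/2 moles of cellobiose vanished without being fermented. The fermented amount is therefore:

F = C − G/2.

For biomass X, interval length Δt and P moles of product formed, the specific rate is F/(XΔt) and the yield is P/F.

Even under sulfur limitation, this rate falls rapidly at 55 °C. Calculate it for each successive interval, and give the model that series, identified as sulfur-limited rates.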